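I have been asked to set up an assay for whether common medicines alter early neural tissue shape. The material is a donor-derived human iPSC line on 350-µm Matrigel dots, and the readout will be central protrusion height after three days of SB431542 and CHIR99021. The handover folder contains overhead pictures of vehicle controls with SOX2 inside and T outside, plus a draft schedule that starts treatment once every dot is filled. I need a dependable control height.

That schedule worries me, because filled dots mostly give domes, leaving my controls with little protrusion to measure. The pictures cannot reassure me, as domes usually arrange SOX2 and T correctly anyway. I will instead induce when cells occupy at least about half of most dots and some Matrigel remains bare, reseeding more thinly if they have closed over. I will judge day-three shape from confocal side views, looking for a peak above a flat skirt. Evidence across lines is thin, so I will also induce some filled dots to see how this donor behaves.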